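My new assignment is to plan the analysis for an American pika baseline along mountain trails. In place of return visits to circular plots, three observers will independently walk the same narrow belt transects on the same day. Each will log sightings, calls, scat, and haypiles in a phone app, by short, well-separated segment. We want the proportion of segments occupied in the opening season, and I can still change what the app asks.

Pika signs differ both in how often they turn up and in how firmly they place a living animal on a small piece of ground. On occupied sites, fresh scat is found on average more than twice as often as calls or fresh haypiles. And while a pika seen inside the belt settles the matter, a call might have come from beyond it.

Using observers as my repeat surveys changes none of that. If I pool their signs in a standard model, one call makes a segment certainly occupied. With separate true and false detection rates for each sign, I expect initial occupancy to come out about a quarter lower. Which figure is better remains an open question, so I'll build for both.

1. The app will require a yes or no for each sign, segment, and observer. Old sign won't count, and I'll skip pellet and haypile tallies, which fit poorly.

2. It will collect enough detail to grade every observation. I'll assume that a sighting, fresh scat bound in mucus, or fresh scat alongside a fresh haypile is unambiguous. Other fresh scat, calls, and fresh haypiles will be ambiguous. Scat therefore needs two fields.

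3. For each field s, I'll fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with z for the segment's occupancy that season, p_s for detection on occupied segments, and f_s for detection on empty ones. I'll pin f_s to zero in the unambiguous fields so that the remaining rates can be estimated.

4. I'll fit the same sign-specific model with all false detections switched off.

5. I'll refit with different priors and with a stricter scheme, demoting scat that qualified only through a haypile, to see how far those choices move the answer.

The baseline report will carry the estimates with and without false positives, and I'll request the extra app fields now.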